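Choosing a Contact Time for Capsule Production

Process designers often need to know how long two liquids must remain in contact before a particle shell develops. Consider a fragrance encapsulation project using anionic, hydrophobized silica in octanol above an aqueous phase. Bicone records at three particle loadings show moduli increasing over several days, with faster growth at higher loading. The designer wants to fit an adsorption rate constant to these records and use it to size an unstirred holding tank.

The fitted constant may describe sedimentation. Absorbed water appears to aggregate silica, which then piles onto an interface that repels it. Presaturation can bring this forward.

Because the evidence is indirect, check before fitting. Follow haze and supernatant concentration in dry, partly wet and saturated oil, and dry oil over buffer, reproducing the cell's material, depth and run time. If water promotes settling, retain only dry-start data preceding appreciable deposition. Fit these only if pendant drop tension falls below a particle-free blank, with impurities excluded. Evaluate vigorous emulsification separately, since it can overcome the repulsion.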